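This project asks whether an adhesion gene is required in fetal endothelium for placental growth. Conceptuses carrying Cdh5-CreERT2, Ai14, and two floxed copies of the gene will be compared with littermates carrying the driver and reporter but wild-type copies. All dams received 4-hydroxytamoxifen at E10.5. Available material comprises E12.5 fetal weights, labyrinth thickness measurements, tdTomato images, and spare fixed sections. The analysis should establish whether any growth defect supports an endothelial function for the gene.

Attribution will depend first on where deletion occurred. This induction also labels sinusoidal trophoblast giant cells and syncytiotrophoblast layer I (SynT-I), so a genotype comparison alone cannot assign a defect to endothelium.

First, we will map tdTomato against MCT1 and MCT4 by confocal microscopy, with CD34 on adjacent sections. We expect unlabeled, MCT4-positive SynT-II between labeled, MCT1-positive SynT-I and labeled endothelium. Support for this pattern is limited, so we will measure the labeled fraction of each independently identified population, using area for syncytia.

Second, we will assess loss of the target protein or floxed-exon transcript in endothelium, SynT-I, and giant cells relative to controls. This is the deciding measurement, because Ai14 recombines readily and does not prove deletion at another locus.

Third, we will compare growth between genotypes, accounting for litter. If trophoblast loses the gene product, any defect will be reported as potentially involving trophoblast. If trophoblast retains it or never expresses it, confirmed endothelial loss will favor an endothelial role. Blood lineage effects will remain possible, since roughly 70% of hematopoietic progenitors should also be labeled.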